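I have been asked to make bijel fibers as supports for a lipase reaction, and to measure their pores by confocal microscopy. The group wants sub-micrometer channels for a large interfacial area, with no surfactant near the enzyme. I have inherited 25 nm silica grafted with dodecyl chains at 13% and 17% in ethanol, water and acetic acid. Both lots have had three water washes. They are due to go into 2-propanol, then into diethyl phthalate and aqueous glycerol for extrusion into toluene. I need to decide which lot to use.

I cannot choose on coverage alone. Those washes will have left both lots near pH 3, and the last aqueous pH influences charge even in alcohol. Used as they are, I should expect pores roughly ten times too wide.

My instinct says that less charge means faster adsorption and earlier jamming, but here the more ionized particles give finer domains. Contact angles change too little to warn me. The mechanism is unproven, so I will not assume that still more charge is better.

I will split each lot while it is in water and titrate portions to measured pH 7 and 8 with 0.1 M NaOH, staying well below 10, above which silica dissolves. My leading candidates are 13% at pH 8 and 17% at pH 7. Each portion then gets two rounds of centrifugation and redispersion in 2-propanol, ending at 30–40 wt%.

Before casting at 16 wt% particles, I will check for near-primary size and slightly more negative mobility than an unadjusted sample. I will measure pores from core to rim, and repeat the grid if the enzyme needs different liquids.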